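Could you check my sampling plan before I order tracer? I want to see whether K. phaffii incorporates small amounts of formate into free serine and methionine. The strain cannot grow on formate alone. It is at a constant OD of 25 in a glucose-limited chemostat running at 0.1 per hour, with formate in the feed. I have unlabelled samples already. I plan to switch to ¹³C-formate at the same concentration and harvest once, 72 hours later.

Keep your 72-hour harvest. Late sampling can understate assimilation when non-growing yeast have only formate for energy, probably because they starve and old biomass carbon dilutes their free metabolites. Your cells are growing on a continuous glucose supply, so that concern doesn't apply.

Three days gives about seven volume changes, which should be ample for labelling to settle. Confirm that the culture stays steady, quench and extract as usual, and compare the M+0 fractions of serine and methionine with your unlabelled samples, allowing for analytical error and replicate scatter.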